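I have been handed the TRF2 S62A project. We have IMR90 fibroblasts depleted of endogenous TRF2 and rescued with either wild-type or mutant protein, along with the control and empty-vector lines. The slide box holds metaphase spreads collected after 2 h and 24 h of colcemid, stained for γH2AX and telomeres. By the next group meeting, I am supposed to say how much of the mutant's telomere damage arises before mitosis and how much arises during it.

I could call the 2 h foci inherited, but that assumes mitotic deprotection still takes about four hours. A single TRF2 substitution can apparently shorten that lag, so these slides cannot settle the question. I need untreated interphase nuclei from every line. After confirming that knockdown raises their telomeric foci and wild-type rescue suppresses them, I will calculate mutant minus wild-type rescue separately for nuclei and spreads. Normal nuclei with raised 2 h counts would indicate accelerated mitotic deprotection. Raised nuclear counts would mean some damage may be inherited. Until then, I will leave its origin unassigned.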